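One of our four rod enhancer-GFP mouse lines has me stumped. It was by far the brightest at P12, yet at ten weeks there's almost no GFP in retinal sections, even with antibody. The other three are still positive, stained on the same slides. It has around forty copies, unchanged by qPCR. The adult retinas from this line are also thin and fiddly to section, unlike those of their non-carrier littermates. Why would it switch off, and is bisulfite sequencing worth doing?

My best bet is that the rods have died rather than switched the transgene off. Thin retinas in carriers, with normal littermates, point to degeneration, and rods make up most of the outer nuclear layer. Unchanged copy number and positive lines on the same slides cannot tell you whether this line still has its rods. I would hold off on bisulfite sequencing, since you would probably be measuring methylation in surviving cells that never expressed GFP.

Look at DAPI on the sections you already have, and count rows of outer nuclear layer nuclei at matched distances from the optic nerve. A normal adult has about ten to twelve. If carriers have only a few, or a single row of mostly cones, you have your explanation. Confirm with rhodopsin and cone arrestin staining alongside GFP. To catch the process, collect carriers and littermates at P14, P21 and P28 for TUNEL and GFAP, because little cell death may remain visible by ten weeks.

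The likeliest cause is the transgene load. Very high expression can stress rods, and forty enhancer copies might also compete for factors such as CRX and NRL. Next is an insertion that disrupts a gene rods need, particularly if the affected animals are homozygous. Mapping the insertion would help there, but either way the practical fix is to use another line. If your background includes FVB or C3H, genotype for rd1 too. It would have to be linked to the insertion to track with carriers consistently, but it is cheap to exclude.

If the outer nuclear layer turns out to be well preserved, with rhodopsin-positive but GFP-negative rods, silencing of the array becomes the best explanation. Bisulfite sequencing of the transgene promoter at P12 and ten weeks would then be reasonable, though only if you need the mechanism.

For the enhancer work, carry on with the other three lines after checking their nuclear layer thickness at your oldest experimental age. If rhodopsin is missing along with GFP, report adult enhancer activity in this line as inconclusive, since even a working enhancer looks silent without rods. Treat this line's P12 data cautiously, as its rods may already have been stressed. Fragile retinas section more easily if left in the eyecup.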